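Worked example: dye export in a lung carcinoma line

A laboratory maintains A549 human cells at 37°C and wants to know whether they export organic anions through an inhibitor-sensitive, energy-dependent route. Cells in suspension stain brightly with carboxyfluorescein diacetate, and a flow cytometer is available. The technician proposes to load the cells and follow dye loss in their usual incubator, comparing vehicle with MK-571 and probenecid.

The usual approach is to measure efflux at the culture temperature, and its weakness is that cells grown in cool conditions may show little inhibition there. Trypanosoma cruzi epimastigotes, grown at 27°C, can appear nearly unresponsive to probenecid until assayed at 37°C, probably because cool controls keep much of their dye. They call for both temperatures.

These human cells, however, already grow at 37°C. There is no cool incubation to conceal transport, and a 27°C arm would represent nothing in their normal life. The technician should proceed as proposed.

1. Titrate each inhibitor on this line with a viability stain. Doses used for parasites should not be assumed to suit human cells.
2. For the energy test, pretreat separate samples with a tolerated dose of a metabolic inhibitor in glucose-free buffer. Keep their controls in the same buffer, and also compare media with and without glucose.
3. Load one million cells per tube for 30 minutes at 37°C with inhibitor or vehicle, using a dye concentration that keeps the signal on scale. Set a portion aside on ice.
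4. Pellet gently, resuspend in prewarmed, dye-free medium containing the same transport inhibitor, and incubate for 30 minutes at 37°C.
5. Pellet again, resuspend in cold PBS, and hold on ice until reading.
6. Place a gate at the matched control's 95th percentile and subtract the control's positive percentage from each treated value.
7. Divide the treated median fluorescence by the control median to obtain the inhibition index. Divide the median after loading by the median after efflux to obtain the efflux index.

Interpret the results in the ordinary way. If viable cells load similarly but retain more dye with inhibitors and after energy depletion, they have energy-dependent, ABCC-like export. Assigning that export to a particular transporter requires further evidence, such as a knockdown.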